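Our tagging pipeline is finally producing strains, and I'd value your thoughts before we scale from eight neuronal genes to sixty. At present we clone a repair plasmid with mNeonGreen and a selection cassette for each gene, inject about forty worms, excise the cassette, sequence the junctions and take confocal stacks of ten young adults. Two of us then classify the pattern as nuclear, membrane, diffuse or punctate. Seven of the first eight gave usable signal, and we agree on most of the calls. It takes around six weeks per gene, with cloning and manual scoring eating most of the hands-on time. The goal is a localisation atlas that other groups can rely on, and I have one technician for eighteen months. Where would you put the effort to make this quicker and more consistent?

I would drop the cloning and batch the genes, but first spend a month checking that the tag reports localisation faithfully. Although monomeric in vitro, mNeonGreen can form its own foci in worm neuronal cell bodies, weakly even at single copy, and two scorers will happily agree on an artefact. Whether this affects endogenous fusions is uncertain, so image single-copy mNeonGreen alone in the same neurons at comparable age and brightness. Also retag two or three genes, especially punctate ones, with monomeric EYFP (A206K), which stays diffuse by itself, or monomeric GFP. Avoid mCherry, which also aggregates. If the patterns differ, settle the tag before scaling, checking that the replacement is bright enough for your dim targets.

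For editing, inject Cas9 ribonucleoprotein with a PCR donor carrying 35 to 50 base homology arms. Use about 25 ng/µl of purified donor, melted and cooled just beforehand, with a rol-6 co-injection marker. Inject 15 to 20 worms, PCR screen F1s from the best roller plates, and sequence the whole insert. You trade cloning and excision for more genotyping, so pilot it on four genes. Keep cassette selection for stubborn loci, using synthesised arms. Split fluorophores make editing easier still, but are dimmer and best reserved for cell-specific labelling.

Run overlapping batches of six to eight, aiming for five genes a month, which leaves about six months for setup, failures and release. Check expression in CeNGEN first to flag dim targets, and choose each tag site around isoforms, signal peptides and lipidation motifs. Freeze two independent alleles and check for the known mutant phenotype.

For consistency, fix the stage, mounting and imaged regions, use two or three exposure presets, and include N2 and a reference strain every session. Ten animals is reasonable, split across two days. Score blinded files against example images, allowing mixed patterns and "not detected". Automate projections and simple measurements in Fiji, then double score only a random fifth plus the ambiguous cases. Sixty genes won't repay training a classifier.

Finally, release the raw stacks with a confidence grade for each gene, reserving the top grade for patterns confirmed by a second tag or antibody. Label cell body puncta as possible tag aggregates until they are confirmed this way and absent from the tag-only control.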